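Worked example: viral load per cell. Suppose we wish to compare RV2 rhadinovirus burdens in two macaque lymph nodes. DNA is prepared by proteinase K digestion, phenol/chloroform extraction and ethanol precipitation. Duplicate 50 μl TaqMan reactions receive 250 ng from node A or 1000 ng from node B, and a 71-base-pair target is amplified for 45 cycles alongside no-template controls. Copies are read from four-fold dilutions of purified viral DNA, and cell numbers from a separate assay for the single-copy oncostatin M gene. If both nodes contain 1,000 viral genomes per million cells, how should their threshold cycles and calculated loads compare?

Start with what goes into each tube. At roughly 6 pg of DNA per diploid cell, 250 ng represents about 42,000 cells and 1000 ng about 167,000. Node A therefore supplies about 42 viral genomes per reaction and node B about 167.

If the answer came out wrong despite clean blanks and a good standard curve, I would look first at the difference between standards and samples. Purified viral DNA lacks the host DNA, and any residual phenol or ethanol, that could slow amplification, and node B receives four times as much. To halve its apparent load, this would have to delay the viral signal by a full cycle relative to the cellular assay. However, 1000 ng in 50 μl is only 20 ng/μl, within the usual working range, and a 71-base-pair target amplifies readily. Probe detection also ignores unrelated products. With properly washed DNA, a shift that large is unlikely, and a four-fold dilution of B would reveal it if you had reason to suspect the extract.

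Scarcity of target could also matter, because molecules are distributed randomly between tubes. Here that gives roughly 15% variation per reaction for A and 8% for B, or about 0.2 and 0.1 cycles. This is far smaller than the expected separation, and both inputs are well clear of dropout.

Node B should therefore cross threshold about two cycles before node A, or about 2.1 cycles at 95% efficiency, because it contains four times as many targets. Its oncostatin M signal should also come about two cycles earlier. Counting two oncostatin M copies per diploid cell, the input difference cancels, and both nodes should give about 1,000 viral genomes per million cells, within ordinary assay scatter.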